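Bayesian tests of gene flow are meant to establish whether species have interbred. With a weak signal and one sequence per species, several small species sets can agree, yet the verdict reverses when all species are included, possibly because population sizes are poorly estimated.

Ecologists infer how plankton feed by matching environmental RNA to a reference database. A seasonal switch can vanish under another database, probably because missing references resemble silent genes, and resampling the reads gives no warning. In both cases, the repeats preserve the choice on which the answer depends.

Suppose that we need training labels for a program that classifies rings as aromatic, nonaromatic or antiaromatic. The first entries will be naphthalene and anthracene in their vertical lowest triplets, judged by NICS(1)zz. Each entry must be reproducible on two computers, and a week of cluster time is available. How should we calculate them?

Two computers running one electronic-structure method will reproduce its error, just as resampled reads inherit their database. With the customary UB3LYP-GIAO, the program would learn that anthracene's nonaromatic outer rings are antiaromatic.

That direction is a particular fact about these molecules. For unknown reasons, UB3LYP exaggerates their triplet antiaromaticity by roughly 10–30 ppm relative to full π-space CASSCF, even when ⟨S²⟩ is near 2. Generate the labels with CASSCF-GIAO and 6-311G(d), using ten electrons in ten orbitals for naphthalene and fourteen in fourteen for anthracene. For later entries too large for this, pair UB3LYP with UHF, which tends to err oppositely, and accept as firm only the labels they share.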